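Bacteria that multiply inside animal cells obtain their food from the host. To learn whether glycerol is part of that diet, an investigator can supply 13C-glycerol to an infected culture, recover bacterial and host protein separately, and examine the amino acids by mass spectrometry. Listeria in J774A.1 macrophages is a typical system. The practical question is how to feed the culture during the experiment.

Use two media in succession. Expand the macrophages with glucose, then wash them at infection and supply glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine. Collect them about six hours later, checking viability and bacterial numbers against a glucose-fed infection.

Because these macrophages suffer without glucose, retaining a little seems a reasonable compromise. Yet just 2.5 mM can leave both host and bacterial amino acids unlabelled in a thriving culture, perhaps by inhibiting glycerol entry into the host. It is the brevity of withdrawal that must protect the cells. The effect is thinly documented, so other systems should be tried with and without glucose.

After correcting for natural abundance, compare the two fractions. Expect enrichment of around a tenth in bacterial alanine and a few percent at most in the host. Such a gap suggests direct bacterial use, whereas an absence of label from both leaves the question open. These values describe glucose-deprived cultures and cannot establish how much glycerol contributes under normal feeding.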